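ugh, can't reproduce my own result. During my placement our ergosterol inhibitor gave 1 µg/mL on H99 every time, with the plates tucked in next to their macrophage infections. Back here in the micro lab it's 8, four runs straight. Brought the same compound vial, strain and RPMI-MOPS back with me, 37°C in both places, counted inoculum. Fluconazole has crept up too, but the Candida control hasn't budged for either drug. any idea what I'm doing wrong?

Probably nothing. My bet is CO2: plates next to macrophage infections were almost certainly in 5% CO2, while your micro lab incubator is presumably in air. Host levels of CO2 make Cryptococcus more susceptible to fluconazole, even in buffered medium, and another ergosterol inhibitor could well follow suit. That fits both drugs moving while Candida stays put.

To check, make duplicate plates from one inoculum and dilution series, with both drugs and the Candida control. Put one in air and one in 5% CO2, both at 37°C with loose lids or breathable seals. Read at 48 and 72 hours, scoring 50% inhibition against each plate's own growth control. If you get about 1 in CO2 and 8 in air, you have your answer. Ask before putting fungi in someone's tissue culture incubator, or use a jar with a CO2 sachet (not an anaerobic one).

If both plates still read 8, I'd check these in order:

- The strain may have changed in transit or on passage. H99 readily gains an extra copy of chromosome 1, raising azole MICs, so compare your working culture with the earliest frozen stock or a fresh one from the placement lab.
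- You may be reading differently. A later read or stricter endpoint can raise the MIC considerably, so match the placement's timing, method and shaking.
- The incubator may be cooler or drier than you think. Check it with an independent thermometer, use a humid box and fill the outer wells with water.

A degraded vial is unlikely, since it wouldn't explain fluconazole or the steady Candida result. If nothing accounts for the gap, ask the placement lab to run your current culture beside theirs.

If it is CO2, both results are valid. Report air as the standard condition and CO2 as the more host-like one, and try a couple of clinical isolates, because an eightfold gain in potency is worth following up.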